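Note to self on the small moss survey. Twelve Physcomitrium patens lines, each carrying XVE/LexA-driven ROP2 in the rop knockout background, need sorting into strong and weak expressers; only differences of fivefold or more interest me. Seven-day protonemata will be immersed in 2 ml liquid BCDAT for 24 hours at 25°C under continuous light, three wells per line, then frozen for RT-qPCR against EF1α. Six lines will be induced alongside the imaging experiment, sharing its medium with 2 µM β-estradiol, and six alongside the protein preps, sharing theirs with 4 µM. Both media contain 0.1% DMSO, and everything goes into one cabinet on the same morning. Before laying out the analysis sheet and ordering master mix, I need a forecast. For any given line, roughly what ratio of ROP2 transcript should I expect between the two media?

The estradiol differs twofold, but the transcript would follow that only if the system were still on the rising part of its response. XVE uses the estrogen receptor's hormone-binding domain, which typically binds estradiol at nanomolar concentrations, and about 1 µM is a usual dose for full induction in moss. Both of your media are above that, so I would expect them to lie on or near the plateau, where output depends mainly on each line's XVE level, copy number and insertion context.

Could the cells see much less than the nominal dose? Protonemata are filaments one cell thick and you are immersing them, so penetration is hardly a barrier. Some hormone may be lost to plastic, metabolism or light, but it would take a very large loss within 24 hours to bring either medium well down the curve. Even a strictly proportional response would then give only twofold, against the fivefold differences you care about.

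Could the higher dose instead depress expression? These concentrations are unlikely to be toxic over a day, and the DMSO is matched. Excess ROP2 can disturb tip growth, but similar induction should disturb it similarly in both media, with little reason for EF1α to shift between them. Splitting the lines does tie each one to a particular medium, yet the base medium, tissue age, morning and cabinet are shared, so nothing stated suggests a meaningful batch effect.

Expect a ratio of about 1 for 4 µM relative to 2 µM. My judgement is that the true value for a given line lies between roughly 0.8 and 1.3, comparable to ordinary scatter among wells in RT-qPCR. I am fairly confident of that range, and very confident that the dose will not create a fivefold difference. Lay out the sheet to rank all twelve lines together without a dose correction, and order master mix for the design as it stands.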